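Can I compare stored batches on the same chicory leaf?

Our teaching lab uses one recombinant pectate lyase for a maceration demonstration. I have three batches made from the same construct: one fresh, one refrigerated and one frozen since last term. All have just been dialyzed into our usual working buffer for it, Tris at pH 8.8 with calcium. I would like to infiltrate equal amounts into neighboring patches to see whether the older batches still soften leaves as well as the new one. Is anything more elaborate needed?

No, that design answers your question. Separate buffers become necessary when you compare different lyases with different pH optima, since any single pH then helps some and handicaps others. Your tubes all contain the same protein, so pH 8.8 suits them equally. If an older batch performs worse, you can read that as a difference in the quality of the preparation.

Spin out any precipitate, measure the soluble protein, and adjust each batch to 0.4 mg/mL. Put all three on each of several leaves, changing their order from leaf to leaf. Leave room for a spot of the last dialysis buffer and a spot of inactivated enzyme, so that you can tell digestion from injury caused by infiltration.

Press the patches gently after roughly five hours and again each day, counting wet softening separately from dry browning. Should all three collapse equally fast, try a dilution series, because a generous dose can conceal partial loss of activity. Any batch that keeps up with the fresh one is fine for class.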